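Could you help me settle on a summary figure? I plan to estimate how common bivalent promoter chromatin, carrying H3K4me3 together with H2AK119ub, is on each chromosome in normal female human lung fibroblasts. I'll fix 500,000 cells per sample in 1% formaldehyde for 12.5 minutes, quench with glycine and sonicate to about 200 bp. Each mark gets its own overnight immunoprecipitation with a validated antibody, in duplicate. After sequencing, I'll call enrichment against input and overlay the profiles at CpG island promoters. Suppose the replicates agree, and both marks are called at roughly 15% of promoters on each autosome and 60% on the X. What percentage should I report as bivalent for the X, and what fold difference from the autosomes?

Separate immunoprecipitations tell you that each mark occurs at a promoter somewhere in the sample, whereas bivalency requires both on the same copy. On autosomes, differences between cells or alleles may inflate the overlap somewhat. To explain a jump from 15% to 60%, though, the marks would have to be systematically separated across much of a chromosome.

In female fibroblasts, that is just what you should expect. The active X carries H3K4me3 at most CpG island promoters. The inactive X loses it at silenced genes and is broadly enriched for H2AK119ub through XIST-dependent recruitment of PRC1. One antibody therefore recovers the active copy and the other the inactive copy, and their reads map to the same coordinates. This could readily account for the whole excess, and neither input correction nor agreement between replicates would expose it.

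I wouldn't report a bivalent percentage or fold difference for the X from these data. You can say that both marks were called at 60% of X-linked and 15% of autosomal promoters, but that fourfold difference in overlap most likely reflects X inactivation. Show the X separately and describe the autosomal 15% as candidate bivalent promoters. To measure bivalency on the X, use sequential ChIP, ideally on mononucleosomes, or allele-resolved profiling in a clone with a known inactive X. Male lung fibroblasts would be a simpler first check, and I would expect their X overlap to fall near the autosomal level.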